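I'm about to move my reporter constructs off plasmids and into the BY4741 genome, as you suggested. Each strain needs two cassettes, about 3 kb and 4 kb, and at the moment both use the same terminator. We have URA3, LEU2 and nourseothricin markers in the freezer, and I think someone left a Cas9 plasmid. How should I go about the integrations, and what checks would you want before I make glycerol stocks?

Integrate them sequentially at separate loci, swapping one terminator if convenient. At separate loci, sharing one is usually fine, but in tandem it invites loop-outs.

1. Target one cassette to HO with LEU2 and the other to a characterised intergenic site with nourseothricin resistance, using 500 bp arms. This keeps URA3 free. Cas9 is only worthwhile if you need markerless strains.
2. Transform about 1 µg of linear DNA by lithium acetate. Recover for 3 to 4 hours in YPD before plating on 100 µg/mL nourseothricin.
3. Restreak, then PCR both junctions with outside primers and confirm the wild-type band is gone.
4. Sequence both inserts, and check expression, localisation, growth on glycerol and loss of any old plasmids.

Freeze three independent clones in 15% glycerol, avoiding unusually bright ones, which may be multicopy.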